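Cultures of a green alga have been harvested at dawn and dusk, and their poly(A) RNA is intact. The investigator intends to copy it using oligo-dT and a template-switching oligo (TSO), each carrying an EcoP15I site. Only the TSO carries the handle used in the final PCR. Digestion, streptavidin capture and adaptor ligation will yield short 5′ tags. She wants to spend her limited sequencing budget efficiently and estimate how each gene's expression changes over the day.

To become a read, a fragment needs biotin, the TSO handle, a ligated adaptor and the right length. Consider three candidates.

A true 5′ end acquires all four and is counted.

A copy of the oligo-dT primer could also acquire all four, if reverse transcriptase reaches the primer's free 5′ end and switches onto the TSO. Restricting biotin to the TSO cannot exclude it, so its formation must be hindered, for example by a bulky 5′ group.

A poly(A)-end fragment from a biotinylated primer binds the beads but lacks the handle, so it should not grow exponentially.

It follows that **both oligos should carry 5′ biotin-TEG**, provided the handle stays unique and PCR follows capture. Keep the modification on both primers during the roughly three cycles that make double-stranded cDNA. After digestion, capture and ligation, amplify from handle and adaptor for about twelve cycles, then size-select. Compare dawn and dusk as 10⁶ × gene tags / total mapped tags.

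The mechanism is conjectural and the reduction unquantified, so search unfiltered pilot reads for primer sequence in both orientations.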